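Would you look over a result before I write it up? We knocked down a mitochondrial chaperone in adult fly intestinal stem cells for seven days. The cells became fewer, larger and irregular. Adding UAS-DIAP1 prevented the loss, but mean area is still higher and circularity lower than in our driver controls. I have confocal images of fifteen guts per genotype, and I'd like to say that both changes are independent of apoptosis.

That claim could credit the knockdown with changes caused by DIAP1. Expressed alone, DIAP1 can enlarge these cells, and larger cells tend to be more convoluted in any genetic background. Your two observations might thus be a single side effect.

Repeat the experiment with a fourth, age-matched group expressing only DIAP1, then treat the claims separately.

For size, ask whether the knockdown adds enlargement on top of DIAP1. If it does, your claim has support. If the two DIAP1 groups look the same, write that the test was inconclusive.

For shape, graph circularity (4π × area/perimeter²) against area by genotype, and inspect aspect ratio in case the cells are merely longer. Where circularity depends on area, restrict the analysis to an overlapping range with closely similar sizes. Apply Mann–Whitney tests to per-gut medians. Your claim is reasonable if knockdown cells with DIAP1 remain as irregular as those without it, and more irregular than DIAP1-only cells. Make sure another cutoff gives the same answer, and publish the cell counts and full distributions alongside.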